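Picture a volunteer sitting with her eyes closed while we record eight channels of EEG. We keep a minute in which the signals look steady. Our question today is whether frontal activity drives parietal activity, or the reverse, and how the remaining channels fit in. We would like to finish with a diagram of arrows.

You might fit an autoregressive model, calculate partial directed coherence, or PDC, and keep whatever beats a hundred phase-randomised surrogates. Do that. Now, what if two connections are nonlinear? You'd expect to lose those two. In fact, you can gain false connections all over the head, and they pass your test.

So also run PMIME, partial mutual information on mixed embedding. Take one target. Offer it every channel's past, covering all plausible delays. Choose the value that says most about its future, then whichever adds most given that choice, and continue until nothing significant is added. Draw arrows from the chosen channels, and repeat for every target.

Is the PDC picture far busier, with different arrows? Then suspect nonlinearity and trust none of it, even the linear-looking corners. PMIME is the better guide to nonlinear systems.

Be careful, though. EEG coupling can occupy narrow bands, which can defeat PMIME while linear links remain visible to PDC. When coupling is both nonlinear and narrowband, say “unresolved”. Laboratories don't all find this pattern, so try both measures on simulations resembling your EEG, where you know the wiring.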